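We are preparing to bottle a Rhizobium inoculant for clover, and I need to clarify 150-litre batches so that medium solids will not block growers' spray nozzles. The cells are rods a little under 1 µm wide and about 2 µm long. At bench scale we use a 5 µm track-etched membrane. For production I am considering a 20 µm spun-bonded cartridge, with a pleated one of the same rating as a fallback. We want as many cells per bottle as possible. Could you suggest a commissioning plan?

Start with a 35 µm pleated polypropylene cartridge in place of either candidate. Both of your 20 µm types lose a third to a half of cultured Synechococcus, another bacterium about 1 µm wide, so your fallback offers little protection. The same cells are almost fully recovered through a 5 µm track-etched membrane, and a 35 µm pleated cartridge can give about 90%. Rhizobium has its own shape and surface, and I would treat those figures as a warning and a starting point for your own counts.

1. Assemble the production line, including the pump, housing, hoses and filling head, with the 35 µm cartridge installed.

2. Grow a normal batch in your production medium. Mix it well, record its volume, and measure the cell concentration by flow cytometry with a DNA stain. Set aside some culture for the reference.

3. Run the full batch at bottling speed. A litre trickled through a cartridge may not represent a production run.

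4. Record the total volume bottled, and count cells in bottles from the beginning, middle and end. Recovery is the mean bottled concentration times the bottled volume, divided by the feed concentration times the feed volume.

5. Put the reserved culture through the line with your usual membrane as the prefilter, and calculate its recovery in the same way. Make this comparison on two or three batches.

6. If the cartridge gives clearly lower recovery, try the next coarser grade first, or else another supplier's product. Count again after each change, as the replacement will not necessarily do better.

7. Confirm that the clarified culture passes through the growers' nozzles, and carry out your normal viable count on the finished product.

Write a cartridge into the production procedure when it clears the solids and puts about the same fraction of cells into the bottles as the membrane does.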